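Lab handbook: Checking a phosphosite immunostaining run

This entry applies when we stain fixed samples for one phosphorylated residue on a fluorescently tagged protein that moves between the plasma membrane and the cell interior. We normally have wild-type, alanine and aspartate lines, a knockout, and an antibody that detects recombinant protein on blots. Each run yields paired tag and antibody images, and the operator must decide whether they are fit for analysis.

1. Make your positive control wild type treated to trap the suspected phosphorylated pool. The tag reports all the protein, so its brightest location can stay unstained if phosphorylation accompanies departure. Slow internalization of the alanine variant points inward. Try brefeldin A if trafficking responds to it.
2. Blot wild-type, phosphatase-treated, alanine and aspartate proteins together. If only wild type and aspartate react strongly, try aspartate as a detection control, because phosphatases cannot erase its epitope. Many antibodies ignore mimics.
3. Treat the alanine line and knockout identically, since the drug might create background. The knockout should also lack relatives sharing the epitope.
4. Measure intensity and tag colocalization separately for membrane and interior, with and without treatment. Mimic staining at the membrane argues against poor penetration.
5. Set thresholds across independent runs. Accept when mimic staining follows its tag and treated wild type gains internal signal that negatives lack. Blank untreated membranes are acceptable.

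Evidence for this pattern comes from one antibody and overexpressed protein, so confirm it with these controls.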